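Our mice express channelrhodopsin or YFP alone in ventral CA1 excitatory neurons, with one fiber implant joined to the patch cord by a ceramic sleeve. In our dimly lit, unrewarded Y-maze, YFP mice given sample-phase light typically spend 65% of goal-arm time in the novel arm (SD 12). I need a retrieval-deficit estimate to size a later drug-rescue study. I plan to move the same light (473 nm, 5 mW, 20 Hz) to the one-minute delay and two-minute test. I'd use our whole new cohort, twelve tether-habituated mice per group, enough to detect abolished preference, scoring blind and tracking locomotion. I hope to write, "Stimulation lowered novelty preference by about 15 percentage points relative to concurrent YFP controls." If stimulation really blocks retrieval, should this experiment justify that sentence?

The proposed sentence needs stimulated mice to fall to about 50% and concurrent controls to stay near 65%. A complete retrieval block would supply the first. Given both, twelve mice per group and an SD of 12 yield a standard error near 5 points and slightly over 80% power, which is adequate with little to spare. Blind scoring covers observer bias, tracking should expose gross motor effects, and heating at a pulsed 5 mW should be small and shared between groups.

The control value is less secure, because 65% was measured with light during the sample phase. The new controls will be illuminated while choosing between arms. A ceramic sleeve can leak visible light, and no shielding is described. In a dim maze, that would put a flickering blue source on the animal's head, where it could obscure distant cues or compete for attention. With no reward, only curiosity draws a mouse to the novel arm, and the flicker would itself be new. Tether habituation does not address this. The earlier results show that mice can learn the maze with the light on, but not that they will express a preference under it.

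Giving YFP mice the same light does not protect the estimate, because memory loss cannot be expected to push preference below chance. If light alone lowered controls to 57%, even a complete block would produce a difference of only 7 points, and power would fall to roughly 30%. That drop is only a risk, but discovering it in this experiment would consume the whole cohort and leave a poor basis for sizing the rescue study.

As planned, therefore, the experiment cannot be relied on to justify the sentence, even if retrieval is blocked. I recommend covering the sleeve and implant with opaque shielding, then confirming in separate control mice that preference remains near 65% with delay and test illumination. The new cohort should be committed only once that baseline holds.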